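A marker judged specific in a few settings may report other things in the next. One antibody against doubly phosphorylated myosin light chain behaves well on ordinary blots, yet detects a mutant with a single phosphate. Binding probably relies mostly on that phosphate, which is rarely found alone in the normal protein.

Similarly, the protein MPP8 serves as a proxy for the gene-silencing complex HUSH, but also binds the genome independently of it. After a perturbation, its signal can climb while the complex departs. In both cases the extra signal is reproducible, so repetition cannot remove it.

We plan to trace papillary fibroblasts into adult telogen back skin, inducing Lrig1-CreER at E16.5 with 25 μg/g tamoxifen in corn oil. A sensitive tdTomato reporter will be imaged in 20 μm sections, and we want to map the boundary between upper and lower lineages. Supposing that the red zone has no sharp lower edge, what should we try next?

The plan takes the limit of one signal for the limit of one population, which fails whenever something else shares the signal. Here tdTomato is the proxy, and labelled reticular cells correspond to the mutant protein or the independent MPP8. We would draw the upper compartment too deep, or waste litters hunting a technical fault.

Efficient Lrig1-CreER induction normally labels beyond the upper dermis, taking in abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer. This may reflect recombination in weakly expressing cells or later mixing. Cutting the dose is a poor escape, because sparse induction marks mainly arrector pili and dermal papilla.

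Keep the animals, and check leakiness in uninduced controls. Then run a complementary Dlk1-CreER trace at E16.5, whose label should remain in the lower dermis of adult telogen skin. For both drivers, report the labelled fraction of PDGFRα+ cells by compartment and animal, including any zone of overlap.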